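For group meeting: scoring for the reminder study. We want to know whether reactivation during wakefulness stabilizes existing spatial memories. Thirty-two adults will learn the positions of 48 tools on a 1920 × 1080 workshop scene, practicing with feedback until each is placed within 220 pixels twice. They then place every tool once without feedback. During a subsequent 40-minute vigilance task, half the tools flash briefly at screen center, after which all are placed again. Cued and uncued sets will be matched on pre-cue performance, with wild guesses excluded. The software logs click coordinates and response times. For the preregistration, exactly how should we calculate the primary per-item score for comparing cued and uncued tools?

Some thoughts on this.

The usual score would be the change in distance from the studied location, with error after cueing subtracted from error before. That measures accuracy, but the question is whether an existing memory is stabilized, and I need to check that those amount to the same thing here.

With a 220 pixel learning criterion, someone can finish training with a remembered position well away from the true one. Suppose a tool is placed 150 pixels left of its target before cueing and 150 pixels right afterward. The error change is zero although the response moved 300 pixels. Another tool placed at the same wrong spot twice also scores zero. Those are very different degrees of stability. Since the central flash supplies no correct location, it should reactivate whatever position the person has stored, including its bias. Cueing could therefore hold memories in place while barely changing average accuracy.

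The distance between the two placements captures this directly, and the logged coordinates suffice. Motor noise inflates it, but should do so similarly in both conditions. Matching on initial performance makes differential regression to the mean a small concern. Attraction toward the central flash is possible, though it would generally add displacement and work against the predicted effect. Exclusions matter more, because dropping items for poor final placements would remove the very instability being measured.

I am fairly confident that the right primary score is the Euclidean displacement between each tool's two placements, sqrt((x_post − x_pre)² + (y_post − y_pre)²), in pixels, with smaller values meaning greater stability. I would average it within each condition for each participant and compare cued with uncued in a paired test across the 32 people, predicting less displacement for cued tools. I would define wild guesses from the pre-cue placement alone using a fixed cutoff, and register change in target error as a secondary accuracy measure.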